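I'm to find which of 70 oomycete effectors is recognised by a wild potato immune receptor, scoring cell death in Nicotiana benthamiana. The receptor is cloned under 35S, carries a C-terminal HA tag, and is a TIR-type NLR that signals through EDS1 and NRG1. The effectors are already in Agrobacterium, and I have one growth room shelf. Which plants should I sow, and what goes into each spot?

This receptor will be working with another species' signalling partners, and proteins that haven't evolved together sometimes fire without a stimulus. Sensors that use NRC helpers can do this in N. benthamiana: they switch on the resident NRCs, and every effector looks like a hit. That calls for nrc2/3/4 plants and a quiet helper from the donor species.

But that problem needs a receptor that signals through NRCs. Mine uses the separate EDS1 and NRG1 route, so exchanging the NRCs would leave its pathway exactly as it was.

I'll sow wild type, then. Each test spot gets the receptor and one effector, starting at an OD600 of 0.2, and I'll score at three days. The ordinary controls will do: receptor with empty vector, a known pair that kills, and each hit retested without the receptor.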